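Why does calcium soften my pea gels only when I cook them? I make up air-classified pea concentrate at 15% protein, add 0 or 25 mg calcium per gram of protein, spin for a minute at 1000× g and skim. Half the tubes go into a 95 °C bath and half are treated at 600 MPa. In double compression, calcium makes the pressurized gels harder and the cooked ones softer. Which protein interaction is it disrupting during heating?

Best answer: Possibly none. Slice your gels open first and photograph all four treatments side by side.

Calcium can turn that suspension into a weak gel before you spin it, and a storage modulus (G′) of only 10–100 Pa can keep bubbles in place. Cooking joins them into holes, whereas pressure makes them smaller. A core full of holes gives way early even if its protein network is sound.

Next, measure G′ on the finished gels, since holes generally disturb it less than they disturb fracture. Use a rough plate, find the linear strain range, and compare at 1 rad/s. If calcium leaves G′ unchanged while hardness and cohesiveness drop and holes grow, suspect defects. If G′ drops too and the slices are solid, a weaker network becomes plausible.

Check the raw suspension as well. A loss modulus smaller than G′ warns that it can trap air.

The air explanation rests on visual evidence, and coarse aggregates may matter too. Test it by degassing first, folding in the calcium gently, and seeing whether holes diminish and hardness returns.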